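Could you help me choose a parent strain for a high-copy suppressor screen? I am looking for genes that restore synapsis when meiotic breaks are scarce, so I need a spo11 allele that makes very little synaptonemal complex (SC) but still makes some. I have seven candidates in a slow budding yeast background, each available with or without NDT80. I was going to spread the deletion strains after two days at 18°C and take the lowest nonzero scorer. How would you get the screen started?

Choose the parent from the NDT80 set, because the whole screen depends on that ranking. Two cold days in ndt80 arrest can lift a severe allele from occasional partial SC to some SC in the great majority of nuclei, probably through continued break formation. Other alleles gain very little. You could discard your best candidate for looking healthy and keep one merely because extra time does not help it. An arrested wild type would not reveal the problem.

1. Confirm that the candidates are isogenic homozygous diploids without any other prophase block, and include wild type.
2. Settle on the screen's temperature now and use it throughout. A cold-sensitive allele can be moderate when warm and nearly inactive at 18°C.
3. Follow each strain over time and collect it when Red1-positive nuclei and SC are most abundant. At 18°C in a slow background, center the pilot near 30 hours.
4. Stain for Red1 and Zip1, and let Red1 identify at least 100 prophase nuclei per sample. Make up any shortfall with more spreads.
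5. Record SC as absent for zero or one Zip1 line, partial for two or more, and full for lines throughout. A lone line may be a polycomplex.
6. Calculate (partial + full) / Red1-positive nuclei and full / (partial + full).
7. Check that the order survives at the time points on either side and broadly agrees with unarrested crossing over at the same temperature. Use spo13 dyads or a physical assay, because four-spore-viable tetrads can overstate crossovers about twofold in severe mutants.

Then take an allele with reproducibly low but detectable SC into the screen, and retest hits against empty vector in the same way. Save the deletion strains for a separate experiment, run beside their NDT80 partners, on whether each allele can synapse given longer.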